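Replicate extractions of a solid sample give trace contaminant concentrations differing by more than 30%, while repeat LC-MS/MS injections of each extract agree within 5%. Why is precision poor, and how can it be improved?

The variability arises before injection, most likely because the contaminant is unevenly distributed in the solid. At trace levels, a few contaminated particles can dominate a small subsample. Freeze-dry if the analyte tolerates it, grind to below about 250 µm, mix thoroughly and take larger portions, ideally 5 to 10 g built from several increments.

Next most likely is inconsistent extraction or loss during cleanup and evaporation. Add an isotopically labeled internal standard before extraction and let it equilibrate. Keep moisture, solvent volume, time and temperature constant, use two or three extraction cycles, and avoid evaporating to dryness.

Ion suppression can also differ between extracts while repeat injections agree perfectly. A coeluting labeled standard corrects for this, and dilution or further cleanup reduces it. For common laboratory contaminants, check several procedural blanks for sporadic background too.

To separate these causes in one batch, extract six portions spiked beforehand with labeled standard. If the labeled response is steady but the native result scatters, suspect heterogeneity or incomplete extraction. Re-extract the residues to distinguish them, since fresh spikes come out more easily than aged contamination. If the labeled response also scatters, spike aliquots of the finished extracts. A variable increase in signal indicates suppression, while a consistent increase points to preparation losses.

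Aim for an RSD below 15 to 20%. If heterogeneity persists, report the mean of at least three independent extractions with its uncertainty, because extra injections won't help.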